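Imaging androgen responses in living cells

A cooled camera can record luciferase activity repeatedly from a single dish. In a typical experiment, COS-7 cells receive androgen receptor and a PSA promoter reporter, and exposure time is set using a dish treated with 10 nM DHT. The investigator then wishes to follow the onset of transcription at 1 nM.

Light appears only after hormone-bound receptor activates the promoter, and promoters differ greatly in how much hormone this takes. Although DHT binds tightly, PSA output can collapse almost to baseline between 10 and 1 nM. Longer exposures cannot recover induction that never occurred.

For imaging at 1 nM, prefer a simple tandem-element reporter, which can respond strongly there. The pattern has not held in every laboratory, so check both constructs beforehand with vehicle and 1, 2, 3, 5 and 10 nM. If PSA is essential, image at a dose shown to induce it.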